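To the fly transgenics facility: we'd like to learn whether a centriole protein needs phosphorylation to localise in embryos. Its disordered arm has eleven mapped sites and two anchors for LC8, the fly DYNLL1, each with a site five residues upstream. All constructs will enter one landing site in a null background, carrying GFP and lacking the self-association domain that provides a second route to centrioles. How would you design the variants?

Insertion position is the usual worry with transgenes, and your shared landing site deals with it. We would look harder at having signalling sites interleaved with binding sites. Whatever is altered to silence one activity can undermine another that uses the same material. Yeast reporters show this: removing GFP's lysines to prevent its destruction also leaves less protein, possibly because it misfolds.

For you, the unintended casualty could be LC8 binding, with no backup route to hide it. An eleven-alanine variant might leave centrioles and persuade you that phosphorylation puts it there.

We can only suspect this in your protein, but in mammalian 53BP1 an intact anchor is no guarantee. Substituting a serine five positions upstream reduces DYNLL1 binding, probably by disturbing the bound strand, and worsens the effect of a mutation in the second motif.

We suggest marking a protected zone from at least five residues before each anchor to slightly past it, counting doubtful positions as inside. The main line gets alanines only outside those zones. Three more lines should change the upstream sites individually and jointly. Measure LC8 co-precipitation and centriole signal beside parent and anchor-disabled lines, and watch for partial binding losses.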